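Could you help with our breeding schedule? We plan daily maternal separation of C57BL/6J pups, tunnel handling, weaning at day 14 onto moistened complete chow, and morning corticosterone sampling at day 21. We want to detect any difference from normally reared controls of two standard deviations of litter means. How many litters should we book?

Whenever a treatment also changes what animals eat, I ask whether a dietary deficit could be counted as part of its effect. That can happen here with low-protein, vitamin-free recovery gels, which lower weight and raise corticosterone, possibly through malnutrition. But it takes a deficient food, and your chow supports roughly normal growth. Your target difference isn't borrowed from gel-fed pups either.

So use the ordinary calculation for 80% power at two-sided α = 0.05. Litters per group are about 16 × (SD/difference)², which gives four. The approximation runs low for small samples, so book six per group. Expect little or no resting rise on chow, and report a null result as a valid finding.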